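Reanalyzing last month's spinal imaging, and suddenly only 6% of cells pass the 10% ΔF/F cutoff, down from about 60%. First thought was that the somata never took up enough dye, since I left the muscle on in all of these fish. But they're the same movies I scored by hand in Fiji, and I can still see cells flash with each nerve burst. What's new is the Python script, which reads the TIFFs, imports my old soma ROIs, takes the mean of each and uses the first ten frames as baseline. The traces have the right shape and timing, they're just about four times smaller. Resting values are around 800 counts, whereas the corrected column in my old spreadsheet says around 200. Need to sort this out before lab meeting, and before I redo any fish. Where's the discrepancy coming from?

Your script is almost certainly missing the background subtraction behind that "corrected" column. The extra 600 counts, from camera offset plus background fluorescence, cancel in ΔF but remain in F. A 40 count rise is 20% of 200 but only 5% of 800, exactly your fourfold drop. You don't need to redo any fish.

To confirm, measure one soma in the same frame in Fiji and Python. Both raw means should be near 800. Then check the spreadsheet formula to see what you subtracted, which should be near 600.

Import the old background ROI, or draw one in nearby tissue free of labeled cells and processes. Subtract its mean from each soma trace before calculating the baseline and ΔF/F, using the same method as before. Measure it for each movie rather than hardcoding 600, since the overlying muscle will vary between fish. The pass rate should return to about 60%.

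If a small mismatch remains, check that the first ten frames are free of swimming and that the background ROI doesn't flash with the bursts. Also flag cells whose corrected baseline is near zero, because their ratios will be inflated. An overlay of one Fiji trace and its corrected Python version will make the point at lab meeting.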